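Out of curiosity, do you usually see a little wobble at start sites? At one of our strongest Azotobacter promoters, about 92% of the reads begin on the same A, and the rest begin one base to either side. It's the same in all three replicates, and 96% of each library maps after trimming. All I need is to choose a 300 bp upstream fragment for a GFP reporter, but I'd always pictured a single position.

Yes, a little wobble is normal, and 92% on one base is a sharp start site. RNA polymerase has some flexibility in how much DNA it pulls into the open complex, so it sometimes initiates a base early or late. Library preparation can add the odd one-base offset too. With three replicates agreeing, you can confidently call that A your +1.

It makes no difference to your reporter. Take the 300 bp upstream and continue about 10 to 20 bp past the A, so that all three starts keep their native context. Just make sure the vector supplies a ribosome binding site for GFP, since that fragment probably won't include the gene's own.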